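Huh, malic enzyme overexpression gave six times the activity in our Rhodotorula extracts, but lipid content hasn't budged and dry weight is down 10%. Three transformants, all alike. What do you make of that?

Most likely malic enzyme isn't limiting lipid synthesis. Three matching transformants argue against an insertion effect, and the lost weight could reflect expression burden or a wasteful cycle through pyruvate carboxylase that burns ATP. I'd consider these explanations in order.

1. NADPH supply is already sufficient. The pentose phosphate pathway provides much of it in oleaginous yeasts on glucose, so the limit is more likely downstream. Overexpressing DGA1, alone or with ACC1, is the better next construct.
2. The extra activity isn't making cytosolic NADPH. Whole extracts hide location, and some malic enzymes prefer NAD. Assay with each cofactor and check for a mitochondrial targeting sequence, then switch to a cytosolic NADP enzyme if needed.
3. The activity and the storage phase don't overlap. Expression can fade after nitrogen runs out, or the cultures may never become properly nitrogen-limited. Change the promoter for the former, or raise C/N to about 100 for the latter.

Do the cofactor assay first, since it takes an afternoon. Then grow the parent and transformants in low-nitrogen medium, measuring activity, lipid, dry weight, glucose and ammonium at 24, 48 and 96 hours. Compare lipid per litre and lipid-free biomass as well as percentage. If NADP-dependent activity stays high after nitrogen runs out and lipid still doesn't rise, move on to DGA1 in the parent.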